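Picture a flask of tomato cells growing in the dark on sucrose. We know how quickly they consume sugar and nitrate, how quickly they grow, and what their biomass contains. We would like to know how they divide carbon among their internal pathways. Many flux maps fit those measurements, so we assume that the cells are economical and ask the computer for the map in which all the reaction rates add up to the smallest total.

Now watch me change the answer without touching the cells. Suppose two routes do the same job, one in a single step and one in two steps. At unit flux they cost one and two, so the first wins. I divide its coefficients by ten. It now needs ten units of flux, and it loses. Any objective that sums raw fluxes, or their squares, has this weakness.

What stayed constant? Coefficient times flux, the amount actually made. So let us count that. Split reversible reactions into nonnegative directions. For each internal metabolite, cofactors included, add coefficient times flux across all reactions that make it. That is its turnover. Minimize the sum of turnovers while enforcing steady state, the bounds and our measurements. If you later want the nearest state of a mutant, minimize the absolute changes in turnover.

Test your code by rescaling an equation and converting its bounds. The minimum should hold. Several maps may still tie, and the cells' economy remains an assumption, so check important branches with carbon-13 labeling.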